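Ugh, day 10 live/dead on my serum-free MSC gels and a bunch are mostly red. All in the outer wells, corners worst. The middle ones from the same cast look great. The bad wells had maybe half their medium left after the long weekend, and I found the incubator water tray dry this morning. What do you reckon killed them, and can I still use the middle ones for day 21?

Almost certainly evaporation. Losing half the medium roughly doubles its osmolality, and corners dry first. The middle gels should be fine for day 21 if their volumes stayed near normal.

1. Refill the tray with warm sterile water and check temperature and CO2.
2. Measure what's left in the middle wells, if you haven't already fed them, then change the medium completely. Flag any that lost over about 10%, since osmotic stress can alter matrix production without killing cells.
3. Exclude the dried wells, including survivors, and check that each group still has enough replicates.
4. Repeat live/dead on a cut middle gel at harvest.

Next time, fill the outer wells with sterile PBS, and top up both medium and tray before long weekends.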